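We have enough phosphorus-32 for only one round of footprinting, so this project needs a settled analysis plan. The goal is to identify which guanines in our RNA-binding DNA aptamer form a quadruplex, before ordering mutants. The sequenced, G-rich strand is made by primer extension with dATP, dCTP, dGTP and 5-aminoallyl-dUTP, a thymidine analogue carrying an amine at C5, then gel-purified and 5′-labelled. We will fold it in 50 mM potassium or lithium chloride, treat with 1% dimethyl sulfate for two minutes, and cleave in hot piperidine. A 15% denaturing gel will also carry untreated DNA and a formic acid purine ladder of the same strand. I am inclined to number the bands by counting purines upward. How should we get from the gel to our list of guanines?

Counting purines upward works only if every band is a purine and every purine gives a band. Can I trust that for this strand? Its amines add positive charge and bulk, which shifts fragment mobility, but the ladder carries the same modifications and piperidine leaves the same phosphate ends. Corresponding fragments should comigrate, so mobility alone does not trouble me.

Is lithium a fair comparison? At equal concentration it gives the same ionic strength as potassium while supporting quadruplexes poorly. Guanine N7 is hydrogen-bonded within a quartet and exposed in an ordinary duplex, so potassium-dependent protection remains a sensible readout.

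But are purines the only places this DNA can break? The familiar cleavage rules belong to natural bases. Aminoallyl-uracil has a nucleophilic amine and an alkene conjugated to the ring. Dimethyl sulfate can methylate the amine, and acid or hot base might damage the modified base enough to permit strand scission. I cannot be sure that happens, but the untreated lane would not reveal it, because it never meets those reagents. Extra bands could appear in both the footprint and the ladder, seeming to confirm each other. One counted as a purine would shift every assignment above it, and the wrong mutants would follow.

Could I simply start from the bottom and check carefully? The shortest fragments are often lost during precipitation or run off, so even the first number is uncertain. The known pattern of guanine runs and gaps is a safer anchor.

I would assign bands by fitting the whole known sequence, allowing for possible cleavage at every modified uridine. Include a piperidine-only lane, and divide the label to process an ordinary thymidine version alongside, comparing band patterns because its mobility will differ. Bands peculiar to the modified strand at thymidine positions stay out of the count. The mutant list should contain only unambiguously placed guanines that are cleaved in lithium and protected in potassium, after normalizing for loading.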